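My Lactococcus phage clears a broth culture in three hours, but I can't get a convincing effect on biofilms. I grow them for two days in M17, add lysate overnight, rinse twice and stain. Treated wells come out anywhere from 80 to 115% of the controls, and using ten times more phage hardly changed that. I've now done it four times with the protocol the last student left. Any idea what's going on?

Most likely, your two-day biofilms are too starved and acidic to support phage replication, which would explain why more phage doesn't help. Remove the spent medium and add phage in fresh M17 with your usual sugar and 10 mM calcium chloride, since many lactococcal phages need calcium. Give controls the same medium.

Compare 8, 24 and 48 hour biofilms, sampling after 5 hours and overnight. An effect only on young biofilms points to age or matrix protection, while an early drop that disappears suggests regrowth.

Crystal violet can also hide killing because it stains debris, so scrape and plate parallel wells, washing away free phage first. Rinse gently, as lactococci detach easily. If counts don't fall either, add phage at inoculation to test prevention.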